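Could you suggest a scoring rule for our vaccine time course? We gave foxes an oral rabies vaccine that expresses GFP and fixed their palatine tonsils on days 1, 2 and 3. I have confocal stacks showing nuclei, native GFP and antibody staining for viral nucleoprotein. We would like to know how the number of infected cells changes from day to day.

Find and count cells by nucleoprotein (N), using a cytoplasmic threshold set from unvaccinated and secondary-only controls. Record GFP afterward. The markers coincide on day 1, but from day 2 N accumulates and some strongly stained cells lack detectable GFP. Requiring green fluorescence therefore drops cells selectively from later days and can mimic clearance. Divide all N-positive cells, green or otherwise, by the total volume surveyed. The evidence for this mismatch is limited and qualitative, so measure the fraction of N-positive cells lacking GFP on each day.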